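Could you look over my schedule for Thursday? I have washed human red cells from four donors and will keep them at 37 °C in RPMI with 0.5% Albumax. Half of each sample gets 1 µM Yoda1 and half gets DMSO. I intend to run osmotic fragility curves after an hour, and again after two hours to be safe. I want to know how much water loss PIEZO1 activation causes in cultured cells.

Extend the incubation and sample at 0.5, 3, 6 and 24 hours, each with donor-matched DMSO. In RPMI/Albumax, this dose takes about 6 hours to cause detectable dehydration. Curves should overlap vehicle for roughly 3 hours, so both your planned readings would probably look negative.

Also treat cells for 30 minutes in saline containing 2 mM calcium, where the same dose acts quickly. A shift toward lower tonicity there shows that your drug and assay work. The evidence for the exact onset is limited, so refine it with a pilot.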